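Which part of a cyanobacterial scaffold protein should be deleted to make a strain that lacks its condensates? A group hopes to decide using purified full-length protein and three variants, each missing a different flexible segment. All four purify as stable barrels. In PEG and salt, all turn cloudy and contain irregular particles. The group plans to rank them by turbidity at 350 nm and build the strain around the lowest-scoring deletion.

The ranking is useful only if the signal measures condensation, so consider where it comes from. Turbidity includes scattering from barrels, aggregates and droplets. Barrel assembly can fold and bury flexible segments, leaving PEG to clump intact barrels. A segment essential for condensation could therefore be deleted with little change in signal. The comparison requires free subunits.

Titrate each construct with urea, following size by light scattering and folding by circular dichroism. Since urea also weakens condensation, choose the lowest shared concentration that dissociates all four and preserves their cores. If none exists, this comparison is unsuitable.

Add urea before PEG and salt, and keep it present to prevent reassembly. For a premix occupying fraction f of the sample, mass balance gives:

Urea in the other solution = (final urea − f × premix urea)/(1 − f).

Thus a 3 M target needs equal volumes of 4 M premix and crowder solution containing 2 M.

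Now compare the protein concentrations at which microscopy first shows droplets. Before building the strain, confirm the most disruptive deletion in an assembly-defective background without urea.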